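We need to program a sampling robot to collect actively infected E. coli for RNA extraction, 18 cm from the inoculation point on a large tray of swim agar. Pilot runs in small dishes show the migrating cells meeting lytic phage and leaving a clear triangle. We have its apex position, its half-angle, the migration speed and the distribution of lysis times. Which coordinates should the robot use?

The coordinates depend on where infection meets the front at 18 cm. Extending the triangle gives lateral positions ±(x−x₀)tanθ, for distance x, apex x₀ and half-angle θ. Those positions could yield uninfected cells.

To see why, follow the attractant a. Living bacteria consume it, so it remains plentiful inside the triangle. Their drift is χ∇ln[(1+a/a₋)/(1+a/a₊)], where χ is responsiveness and a₋ and a₊ are the lower and upper sensing limits. Its sideways component is χ[1/(a+a₋) − 1/(a+a₊)]∂a/∂y. The bracket is positive, so both flanks drift into the gap. They can meet in a lagging cusp, confining active infection near the centerline.

Locate that cusp in a 24-cm pilot. Inoculate speed-stabilized hosts near a corner, put phage 2 cm ahead, overlay mineral oil, and image for 48 hours. Trace the front by subtracting neighboring frames. If width plateaus and infection keeps pace, target the cusp as it crosses 18 cm. Otherwise use the infected edges actually observed.

Any supporting simulation needs staged infection and separate nutrient and attractant, or it may simply reproduce the triangle.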